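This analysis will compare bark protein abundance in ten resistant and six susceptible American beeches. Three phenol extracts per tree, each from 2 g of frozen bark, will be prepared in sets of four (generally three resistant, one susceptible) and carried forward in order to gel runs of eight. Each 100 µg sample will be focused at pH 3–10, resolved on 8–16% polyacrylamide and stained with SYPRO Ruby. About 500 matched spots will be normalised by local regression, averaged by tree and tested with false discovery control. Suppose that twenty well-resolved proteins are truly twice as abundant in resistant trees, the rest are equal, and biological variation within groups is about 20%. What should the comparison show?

SYPRO Ruby reports the amount of protein at each gel position, so a spot's intensity reflects recovery, focusing and staining as well as abundance in the bark. The main thing to ask is whether batch effects could imitate or hide your difference if the groups were really identical.

Most of your extraction sets and gel runs contain both groups, so a good or bad day moves both together. Local regression removes overall and intensity-dependent shifts, and twenty changing spots among 500 will barely disturb it. Spot-specific batch effects survive, and your balance cannot be perfect: with 30 resistant and 18 susceptible extracts, a strict three-to-one pattern leaves eight susceptible extracts over. Even if those all shared a run that shifted a spot by 30%, the susceptible mean would move by only about 13%. That might add a marginal hit, but it would neither create nor erase a twofold difference. Spreading those extracts across the runs removes most of even that risk.

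A comigrating protein could also dilute a change, but your twenty are well resolved, and the stain's broad linear range should preserve their ratios.

For a rough estimate, 20% biological variation plus an assumed 20–30% technical variation, averaged over three extracts, gives about 23–26% variation between tree means. With ten and six trees, the standard error of the log difference is about 0.12–0.14, against a signal of 0.69. That gives t values around 5 to 6, where a 5% false discovery rate would require about 3.8.

You should therefore recover most or all of the twenty, probably eighteen or more, at close to twofold higher in resistant trees, with perhaps one false positive. The other spots should cluster around a ratio of one. If there were no real differences, you would most likely see no significant spots at all.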